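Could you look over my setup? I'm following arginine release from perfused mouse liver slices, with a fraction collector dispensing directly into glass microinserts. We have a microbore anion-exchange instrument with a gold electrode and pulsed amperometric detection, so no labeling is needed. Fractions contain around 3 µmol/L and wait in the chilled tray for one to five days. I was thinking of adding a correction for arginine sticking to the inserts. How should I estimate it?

Test for added signal before correcting for loss. Arginine elutes almost unretained on your column too, where unwashed glass contributes a peak that increases with standing. Within days it could rival your analyte and distort the release curve. Its size is uncertain for your inserts, so hold pure water in glass and polypropylene ones, injecting on days zero and five. Calculate the arginine equivalent, b. A true concentration C reads about 100 × b/C percent high, so your 5% limit is b = 0.15 µmol/L. Collect and calibrate in polypropylene.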